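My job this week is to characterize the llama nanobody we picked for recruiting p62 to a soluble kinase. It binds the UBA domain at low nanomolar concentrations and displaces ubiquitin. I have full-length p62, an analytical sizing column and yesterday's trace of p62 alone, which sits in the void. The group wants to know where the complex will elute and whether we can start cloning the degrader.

My first thought is that the complex stays in the void, since polymerization depends on PB1 at the other end. But a UBA nanobody can disrupt the oligomers anyway, easily outweighing its own 13 kDa. I should plan for much later elution.

I need p62 K7A/D69A as an assembly-defective marker, because globular standards misjudge such a disordered protein. I will titrate nanobody past the p62 subunit concentration, keeping free binder well above the dissociation constant, and run it alone too. I will collect from the void through free nanobody, checking first at and just ahead of the mutant. Full-length p62 reappearing there would indicate disassembly rather than precipitation or cleavage, without proving it monomeric. Counting large particles by negative stain will provide an independent check.

The precedent is only one nanobody, so ours could leave assembly intact. If it does disrupt it, the degrader may need cargo that already clusters densely enough to concentrate LC3-interacting motifs. Our kinase is soluble, so I would look for an oligomer-preserving binder before cloning.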